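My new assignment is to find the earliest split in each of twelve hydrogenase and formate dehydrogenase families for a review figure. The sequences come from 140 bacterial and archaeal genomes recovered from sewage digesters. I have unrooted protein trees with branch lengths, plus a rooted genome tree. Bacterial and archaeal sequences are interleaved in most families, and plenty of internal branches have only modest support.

Two sequences evolving at similar rates lie about equally far from their common ancestor, whichever genomes they have passed through. Branch lengths can therefore locate a root after transfer has scrambled the taxonomy, as it seems to have here. Parsimonious reconciliation would struggle with my shaky branches, and heavy transfer would pull its roots tipward.

So I'll begin with minimal ancestor deviation. For leaves i and j, their ancestor a and path length d, I calculate 2d(a,i)/d(i,j) − 1, then find the root with the lowest root mean square over all pairs.

I'll reconcile afterward to estimate transfers. Only families at or below roughly 0.05 per leaf get rerooted by parsimony, charging 1 per loss, 2 per duplication and 5 per transfer. The customary transfer charge of 3 roots less accurately, even when exchange is common. I expect most families to keep their first root.

My remaining worry is rate variation. It is unclear how well this works if genes speed up after changing hosts, so I'll remove conspicuously long branches and see whether the roots hold.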